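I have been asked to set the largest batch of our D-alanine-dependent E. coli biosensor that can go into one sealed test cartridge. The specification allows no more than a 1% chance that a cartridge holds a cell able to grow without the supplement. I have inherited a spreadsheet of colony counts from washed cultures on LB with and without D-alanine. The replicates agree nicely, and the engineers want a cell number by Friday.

The arithmetic is easy. For escape frequency f, keeping the load below 0.01/f meets the specification. But my f counts only escapees that survive on LB. Those with weak walls probably burst first, in every replicate alike, so I could approve a load roughly ten times too large.

I need counts on osmoprotective agar. I will autoclave 75 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, and mix equal volumes. The same washed, independent cultures will go on this and LB, each with and without 200 µg/mL D-alanine. I will count at 37°C until numbers stop rising, then restreak colonies on the selective medium they came from.

For each medium, f is confirmed escapees divided by viable cells plated. The higher frequency sets the load, and I will use its upper confidence limit. If nothing grows, that 95% limit is three divided by cells plated.

Could I just divide the load by ten? No, that rough figure rests on a few strains, and ours may differ. Friday's number stays provisional until the plates are read.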